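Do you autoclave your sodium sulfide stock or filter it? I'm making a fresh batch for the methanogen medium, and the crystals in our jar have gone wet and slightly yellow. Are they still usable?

I'd autoclave it, sealed under nitrogen. Filtering through a 0.2 µm PES filter into a sterile, nitrogen-filled bottle works too.

Your crystals are probably usable if they are still large and clear underneath. Sodium sulfide absorbs water readily, and the yellow is polysulfide from surface oxidation. If they are slushy or yellow throughout, replace the jar.

For 100 mL of 0.2 M stock:

1. Boil some water and cool it under nitrogen. Avoid N2/CO2, which lowers the pH and drives off hydrogen sulfide.
2. In a fume hood, wearing gloves and eye protection, rinse the largest crystals briefly with anoxic water until colourless, then blot them dry. Collect the rinsings as sulfide waste, away from acids.
3. Quickly weigh 4.8 g of the nonahydrate and dissolve it in the anoxic water to make 100 mL.
4. Seal it in a serum bottle with a butyl stopper and crimp, leaving about a third as headspace, and flush with nitrogen.
5. Autoclave at 121 °C for 20 minutes in secondary containment.

Add 5 to 10 mL per litre of sterile, cooled medium for 1 to 2 mM, and check the pH of the first bottle because the stock is strongly alkaline. Kept in the dark, it should last a couple of months. Remake it if it turns distinctly yellow or cloudy.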